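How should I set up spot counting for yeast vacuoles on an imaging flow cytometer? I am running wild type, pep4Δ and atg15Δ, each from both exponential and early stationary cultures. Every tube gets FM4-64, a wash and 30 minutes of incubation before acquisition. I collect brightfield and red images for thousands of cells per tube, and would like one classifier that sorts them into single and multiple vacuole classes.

Change the incubation before training anything. The classifier will count dye still in endosomes as vacuoles, and collecting more cells won't remove that bias. Keep 30 minutes for exponential samples, but give early stationary wild type approximately 3 hours, since delivery is far slower there. Your stationary mutants take longer still and frequently haven't finished by then.

Run each stationary strain at 3, 4 and 5 hours after a 5 minute, 2 µM pulse, with all handling in its own cell-free spent medium and the chase at 30 °C. Use the image galleries to estimate how many cells show vacuolar rings and how many show peripheral or dotted fluorescence. Verify rings against brightfield, on a microscope if necessary. Use each strain's shortest dependable chase, time the pulses so acquisition happens at one culture age, and add a wild-type tube at the longest chase.

Do check this yourself, as the evidence is slim and later times aren't guaranteed to help. If poorly labelled cells persist, report their percentage and identify their vacuoles independently. Silently gating them out could skew the comparison.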